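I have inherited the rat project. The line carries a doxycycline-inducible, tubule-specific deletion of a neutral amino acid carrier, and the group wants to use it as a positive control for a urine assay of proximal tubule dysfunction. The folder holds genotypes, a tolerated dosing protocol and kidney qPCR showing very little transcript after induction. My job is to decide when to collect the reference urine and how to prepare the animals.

A positive control has to leak, and that requires the carrier protein to be gone. The qPCR cannot tell me this. Tubule cells are long-lived and can hold a stable transporter for weeks. At two weeks, more than half might remain in cortex, where most amino acids are recovered, and I could end up banking nearly normal urine. I will aim for five weeks.

First I need pilot kidneys at about two, four and five weeks. I will dissect cortex from medulla and blot their membrane fractions separately, since faster medullary loss could flatter a whole-kidney sample. Depletion is 1 − (normalized knockout signal / normalized control signal), and I want about 0.9 in cortex. Co-staining with B0AT1 will show whether any remainder sits in proximal tubules.

My provisional calendar comes from adult mice:

1. I will dose knockouts and control littermates, matched for induction age, on days 0–10. The mouse recipe is 2 mg/mL doxycycline in 2% sucrose, which I must check against our rat protocol.
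2. I will dose again on days 28–30.
3. By day 28, I will assign both genotypes to isocaloric diets containing 18% or 40% casein, giving them a week to adapt.
4. On days 32–34, I will accustom them to metabolic cages, with food available for 16 hours from lights-off.
5. On days 35–36, I will collect urine, then plasma and kidneys, and repeat the protein checks in these same rats.

The rich diet matters because other carriers may cope with an ordinary load. I will run the entire urinary amino acid panel, as substrates of partner exchangers can spill too, even while plasma looks normal.

The schedule has thin support even in mice, and I cannot say whether the booster adds anything beyond the wait. My pilot therefore decides the date, and I will hold a later slot.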